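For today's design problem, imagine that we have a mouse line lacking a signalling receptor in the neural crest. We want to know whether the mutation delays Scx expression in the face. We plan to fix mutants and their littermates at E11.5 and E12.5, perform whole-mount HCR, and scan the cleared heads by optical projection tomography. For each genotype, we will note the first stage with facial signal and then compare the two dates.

Now, suppose that both genotypes are blank at E11.5 and positive at E12.5. You would want to report no delay. But the normal mouse face already has low Scx at E11.5. Fresh-frozen sections under a confocal show it, whereas fixed, cleared whole mounts under a light sheet show none in the jaw, even when doubled probe lights up ribs and limb. Your controls could be expressing while your mutants are silent, and you might score them alike.

Would tomography do better? That is unproven, and because the cause of the miss is unsettled, swapping microscopes gives you no assurance.

So begin with the workflow that detects the early signal. Embed unfixed embryos of both genotypes in OCT, freeze them and cryosection the face. Do the HCR on the slide, skip clearing and use the confocal. Count faint signal only if it lies in facial mesenchyme and exceeds a no-probe slide at identical settings. If E11.5 is positive, add younger litters. Keep the scans for anatomy, and judge the delay from sections.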